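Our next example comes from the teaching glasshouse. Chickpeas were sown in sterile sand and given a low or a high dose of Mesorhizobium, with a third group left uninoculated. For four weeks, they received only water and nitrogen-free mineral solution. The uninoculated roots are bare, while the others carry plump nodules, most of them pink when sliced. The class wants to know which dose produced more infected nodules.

When would pink mislead us? Chickpeas given a cytokinin such as BAP can form pseudonodules that mature with pink centres and peripheral vascular bundles, yet contain no rhizobia. With such plants, you would look for infected cells in stained sections, even in the pink structures. But look at what these plants received: bacteria, water and minerals. Nobody applied a cytokinin, and the uninoculated roots formed nothing. So the ordinary method is appropriate. Halve the nodules, count the pink ones on each plant, and compare the two doses using plants as your replicates.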